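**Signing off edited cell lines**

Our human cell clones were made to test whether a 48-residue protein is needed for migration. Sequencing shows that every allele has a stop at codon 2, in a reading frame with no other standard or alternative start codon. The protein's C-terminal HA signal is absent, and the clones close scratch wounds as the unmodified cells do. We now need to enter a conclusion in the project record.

The usual practice is to accept a sequenced stop and a missing band as a null, which can fail when a leftover peptide works but is inactivated by tagging for tests. That cannot arise in these clones.

1. Accept them as nulls, because a stop at codon 2 with no other start leaves no peptide.
2. Compare closure in independent clones and control cells across replicate experiments, because clones vary.
3. If the rates agree, record the protein as dispensable for migration under these conditions, since other conditions remain untested.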